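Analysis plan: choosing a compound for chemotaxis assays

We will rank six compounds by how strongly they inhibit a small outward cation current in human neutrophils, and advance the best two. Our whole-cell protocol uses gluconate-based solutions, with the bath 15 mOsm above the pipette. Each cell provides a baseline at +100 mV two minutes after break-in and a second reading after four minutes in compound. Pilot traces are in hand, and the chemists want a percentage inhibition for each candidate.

The ranking will be valid only if both readings are cationic, so we must first add an anion channel blocker. Dialysis activates the LRRC8A-dependent anion current even in a slightly hypertonic bath, and gluconate carries it with about one sixth of chloride's permeability. Its growth between readings could hide real inhibition, while a compound that blocks it could be advanced for the wrong reason.

1. All baths, including baseline and vehicle, will contain 100 µM NPPB. The alternative is 10–20 µM DCPIB. Tamoxifen is excluded because it acts slowly and later causes leaks.
2. We will first test the blocker on our cation current in amphotericin perforated patch, where the anion current stays essentially absent. If both blockers interfere, the screen will move to that configuration, provided we can do without pipette chelators and messengers and tolerate possible NADPH oxidase activation.
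3. Gluconate will still replace most chloride on both sides. Pipette ionic strength, I = ½Σcz² for concentrations c and charges z, will stay near 150 mM. Replacing salt with sugar would enlarge the anion current.
4. Proton current will be suppressed with 100 µM free Zn²⁺, with total zinc and calcium raised to allow for gluconate binding.
5. New pilot cells will be followed for all six minutes. Warning signs are growing outward rectification, instant activation, no tails and sag above about +90 mV, although sag may be missing.
6. We will then exchange bath gluconate for chloride at constant free divalents, correcting junction potentials. More outward current means incomplete block.

The evidence that gluconate solutions need NPPB is qualitative, so these pilots must establish that our residual is small beside the signal. Only then will we calculate inhibition as 100 × (1 − treated current/baseline current), compare it with time-matched vehicle cells and rank the compounds.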